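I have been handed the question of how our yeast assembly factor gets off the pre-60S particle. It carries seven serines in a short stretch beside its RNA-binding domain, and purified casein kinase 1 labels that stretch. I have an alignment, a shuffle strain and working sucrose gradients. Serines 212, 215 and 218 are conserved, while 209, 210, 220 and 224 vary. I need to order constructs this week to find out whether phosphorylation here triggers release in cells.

Most people would change all seven to alanine and dissect further only if something went wrong. But these serines may also help hold the factor on the particle. Replacing them all could let it drop off unphosphorylated, giving healthy cells where a smaller mutant would have stuck.

So my first order needs subsets. Positions 212, 215 and 218 are conserved and have the kinase's three-residue spacing, making them my core. I will order that alanine triple, its overlapping pairs, the triple plus 220, the outer four alone, all seven, and a glutamate triple.

I will compare growth and gradients with wild type, then pursue whichever mutant stays most bound. A real block should stall rRNA maturation, and glutamates should relieve it, though mimics can fail. If the seven-site mutant takes up less phosphate in vitro yet grows better, I will suspect bypass and check whether it washes off at lower salt. That check matters because the precedent is one protein, with loosened binding only inferred.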